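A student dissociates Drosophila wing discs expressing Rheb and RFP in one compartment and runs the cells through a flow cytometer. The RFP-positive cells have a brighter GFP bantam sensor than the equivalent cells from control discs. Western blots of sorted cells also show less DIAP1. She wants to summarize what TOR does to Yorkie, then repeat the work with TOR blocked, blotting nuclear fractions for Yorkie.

**Has Yorkie activity fallen?**

These data cannot establish that. High TOR lowers DIAP1 protein and bantam activity without detectably inhibiting Yorkie. Both oppose apoptosis, so a death-promoting response could explain their agreement.

**What should she measure?**

She needs several transcriptional reporters, including fj-lacZ and a minimal diap1 enhancer, validated by Yorkie knockdown. If readouts conflict, she should measure enhancer occupancy by chromatin immunoprecipitation, especially since evidence for Yorkie independence is limited.

**Would more nuclear Yorkie after blocking TOR mean activation?**

No. Yorkie becomes more nuclear and less phosphorylated while its target binding and output fall.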